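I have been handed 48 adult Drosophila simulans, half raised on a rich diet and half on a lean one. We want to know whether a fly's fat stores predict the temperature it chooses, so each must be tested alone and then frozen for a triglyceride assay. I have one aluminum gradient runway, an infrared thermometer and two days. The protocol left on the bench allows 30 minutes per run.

A hasty result would confuse diet with time of day. Half-hour runs would fill both days from morning to night, and melanogaster, at least, chooses warmer spots as its light period advances. Whichever flies went last could look warmth-loving.

That half hour comes from group assays. A lone melanogaster settles in about three minutes, and one reading then gives much the same answer as waiting ten or twenty. I need no tracking, since I only want the chosen temperature.

The evidence for that timing is thin, though, and my species is different. Beforehand, I will compare spare flies at 3, 10 and 20 minutes, starting with about a dozen per duration and mixing the order. I will lengthen the trial only if the drift matters beside the effect I expect. I will also watch for sluggish flies trapped at the cold end, and check that individuals choose similarly on consecutive days.

If three minutes holds, these are my steps.

1. I coat the walls and ceiling of the 30 by 2.5 cm runway with Fluon, set an 18–30°C gradient and let it equilibrate for ten minutes.
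2. I keep the lighting steady, the room near 25°C and the humidity at 50–65%.
3. I check the infrared thermometer against a contact probe, because bare metal and plastic lids distort its readings.
4. I introduce one fly and leave it undisturbed for three minutes.
5. I take one reading where it sits and record that as its preference.
6. I retrieve the fly into a labeled tube for freezing and recheck the gradient.

Capacity is window length divided by trial plus handling time. With two minutes of handling, that is 120 / (3 + 2) = 24 flies in two hours. All 48 therefore fit into the same mid-afternoon window on two days, with the diets alternating.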